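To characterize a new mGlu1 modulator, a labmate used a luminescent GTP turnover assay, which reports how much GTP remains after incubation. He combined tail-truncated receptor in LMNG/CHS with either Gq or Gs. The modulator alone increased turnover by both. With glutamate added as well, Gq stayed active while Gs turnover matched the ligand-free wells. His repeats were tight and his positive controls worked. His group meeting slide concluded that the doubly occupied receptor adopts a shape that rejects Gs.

The slide goes beyond the data. A solubilized receptor can fail to activate one G protein under one ligand condition because it is in detergent, even when CHS is present and its other responses are intact. His repeats and controls all shared that environment, and a turnover readout offers no protection. He should proceed as follows, with the third step as the priority.

1. Hold receptor aliquots at several temperatures for 30 minutes and find where half of the radioligand binding remains. Run the assays well below that temperature, especially if the incubation is long.

2. Measure Gq and Gs turnover with no ligand, glutamate, modulator and both. Titrate the ligands to confirm saturation, and choose protein concentrations and a reaction time that do not exhaust the GTP.

3. Repeat the whole set in lipid, ideally from the same purification. A reasonable starting mixture is 12% bicelles made of DMPC and CHAPSO at 2.8:1. Check with GTP standards that the bicelles do not disturb the luminescence. Use Dunnett's test to compare treatments with ligand-free wells, keeping each G protein and environment separate.

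4. Measure IP1 for Gq and cAMP for Gs in cells, including both ligands together. Coexpress a glutamate transporter to lower ambient glutamate. Test the full-length receptor beside the truncated one, since removing the tail can alter one pathway and spare another.

5. Match the conclusion to the outcome. Restored Gs activity in lipid means that the loss depends on the environment. Continued absence in lipid and cells supports ligand-directed selectivity.

The evidence for lipid rescue is limited and its mechanism is unproven, so his selectivity may yet be real. A rescue would also neither exclude distinct active conformations nor establish Gs coupling in neurons. For now, the slide should read: "In LMNG/CHS, Gs activation was not detected with both ligands. This may reflect the absence of a bilayer and needs testing in lipid."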